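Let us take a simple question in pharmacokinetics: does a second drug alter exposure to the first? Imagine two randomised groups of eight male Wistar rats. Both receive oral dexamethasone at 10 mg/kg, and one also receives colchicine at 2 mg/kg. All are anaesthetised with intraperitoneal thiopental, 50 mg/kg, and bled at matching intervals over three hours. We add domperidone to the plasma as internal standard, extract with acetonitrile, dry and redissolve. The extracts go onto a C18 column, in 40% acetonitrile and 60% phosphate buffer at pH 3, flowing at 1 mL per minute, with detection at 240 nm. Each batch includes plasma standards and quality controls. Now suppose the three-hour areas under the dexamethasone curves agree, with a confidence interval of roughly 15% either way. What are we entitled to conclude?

We normally establish an assay like this in spiked blank plasma, relying on real samples having nothing extra under the peaks. Ours contain thiopental, which survives acetonitrile extraction, absorbs at 240 nm and is probably much more abundant than dexamethasone. A shared background could hide a difference while the quality controls passed.

But it would have to co-elute. At pH 3, thiopental is neutral and more lipophilic than dexamethasone, so we expect it later, with protonated domperidone early. Substantial overlap is unlikely, and plasma from a rat given only thiopental would confirm the separation, including that of its metabolites.

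We also rely on the sampling window representing exposure. Dexamethasone's half-life in rats is roughly a few hours, and anaesthesia can slow oral absorption, so considerable area will lie beyond our last sample. Both groups share these conditions, which preserves the comparison but limits its reach.

We can conclude that colchicine at 2 mg/kg did not change dexamethasone exposure by more than about 15% over the first three hours in these anaesthetised rats. Claims about total exposure or clearance need longer sampling, and we haven't tested whether dexamethasone alters colchicine exposure.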